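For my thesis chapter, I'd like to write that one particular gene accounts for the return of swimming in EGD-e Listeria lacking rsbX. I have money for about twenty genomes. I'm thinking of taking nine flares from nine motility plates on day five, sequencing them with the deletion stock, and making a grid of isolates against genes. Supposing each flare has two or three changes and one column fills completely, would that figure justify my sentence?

The customary reading is to credit the full column, but it overlooks that motility plates select on normal cells too. In this strain, fliM mutates at wild-type colony edges as well as in rsbX escapers, probably as adaptation to the assay. The likely suppressors are dispersed over several SigB-pathway genes, so my grid would make them look minor. With multiple changes per flare, the figure won't justify my sentence.

What I need most is wild type with the same history. I can plate six independent colonies, sample their edges on day five, and sequence those isolates and their parent within my budget.

I'll match hits by gene, whatever the substitution, and regroup the columns by pathway, including large deletions. Anything found in both backgrounds drops in rank but stays in the figure, since it could still contribute to escape.

For causation, I need a SigB-pathway allele and the shared allele rebuilt singly and together in fresh deletion stock, plus the shared allele in wild type. I'll read those plates within about a day, before new escapers emerge, and write my sentence from that result.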